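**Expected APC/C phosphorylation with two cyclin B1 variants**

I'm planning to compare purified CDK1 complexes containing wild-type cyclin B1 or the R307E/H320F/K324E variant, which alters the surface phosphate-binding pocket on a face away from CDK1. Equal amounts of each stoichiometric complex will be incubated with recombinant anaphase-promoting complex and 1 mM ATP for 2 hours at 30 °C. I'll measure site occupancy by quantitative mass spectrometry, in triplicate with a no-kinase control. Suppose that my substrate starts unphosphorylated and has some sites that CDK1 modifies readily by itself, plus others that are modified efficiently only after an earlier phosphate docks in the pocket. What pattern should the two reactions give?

Let's start with what the substitutions might do besides removing the pocket. Two charge reversals could destabilise cyclin B1 and weaken CDK1 activation, especially over two hours at 30 °C. But these are surface positions facing away from CDK1, and we have purified stoichiometric complexes, which a badly folded cyclin would be unlikely to form. To mimic a docking defect, we would need a substantial loss of catalytic activity, and that is improbable here. The readily modified sites give us an internal check against a gross defect, although saturation could hide a modest one.

Next we take the ATP and the incubation. With magnesium present, 1 mM ATP is ample for a typical dilute APC/C reaction. It also releases a little phosphate, and both could in principle compete for the pocket. However, a primed APC/C offers a tethered phosphate at high local concentration, so weak free competitors are unlikely to abolish docking in an ordinary kinase buffer. Two hours also lets slow, unassisted phosphorylation accumulate. That may narrow the gap, but erasing it would require even the poor sites to approach completion without help.

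Finally we follow the sample through digestion and the mass spectrometer. Phosphates can change cleavage and ionisation, particularly in clustered sites, so absolute occupancies need the usual correction. We are comparing the same peptides between reactions, though, so this should not invent a selective loss.

We should therefore see similar, high occupancy at the sites CDK1 modifies unaided, and clearly lower occupancy at the pocket-dependent sites with R307E/H320F/K324E. Starting unphosphorylated is no obstacle, because both kinases lay down the priming phosphates themselves, and only wild type then uses them efficiently through the pocket. The variant should give less total and multisite phosphorylation, with dependent sites reduced but not necessarily absent, while the no-kinase control stays at background.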